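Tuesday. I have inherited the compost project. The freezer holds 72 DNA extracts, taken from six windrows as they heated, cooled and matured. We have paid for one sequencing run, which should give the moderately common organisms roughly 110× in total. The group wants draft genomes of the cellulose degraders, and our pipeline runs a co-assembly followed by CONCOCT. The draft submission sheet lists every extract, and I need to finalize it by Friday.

First I should cut that sheet to about 14 extracts, spanning hot, cooling and mature compost. That buys nearly 8× apiece, against 1.5× with all 72. Extra samples look like free information, but CONCOCT adds a pseudocount, takes logs and fits Gaussians. With so few reads, short contigs from rare degraders would cluster partly by chance.

I must also map each library separately after co-assembly. One merged coverage column would erase the contrasts I chose them for.

What would I lose? Possibly organisms that bloom briefly. If those matter to the group, I'll keep all 72 and switch to MetaGen. It treats each contig's raw counts across samples as a multinomial draw from its genome's proportions, so zeros are expected and more samples help. I'd use contigs above 1 kb and choose the cluster number by BIC.

Fourteen is only a starting guess, and labs disagree about the penalty. Tomorrow I'll simulate compost at 110×, split 5, 10, 20, 40 and 80 ways, and score both binners on precision, recall and adjusted Rand index.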